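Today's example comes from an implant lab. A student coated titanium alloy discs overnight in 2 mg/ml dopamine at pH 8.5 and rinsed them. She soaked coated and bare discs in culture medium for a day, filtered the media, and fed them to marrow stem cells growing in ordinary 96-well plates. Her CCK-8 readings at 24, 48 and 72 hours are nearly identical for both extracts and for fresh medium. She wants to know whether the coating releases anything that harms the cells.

Subtract the matching cell-free blank from each reading, and divide by the fresh-medium control from the same day. Provided the replicates agree and the readings lie in the linear range, values near 100% mean just what you think they mean. These extracts caused no detectable loss of viability.

Some of you may have expected a dip. When cells grow directly on a substantial coating of polydopamine alone, over a material that already supports them, they can attach better but divide more slowly. The signal then leads the uncoated control for about 12 hours and trails it over 24–72 hours, because there are fewer cells, each about as active as before. That effect requires contact with the coating. Her cells sat on ordinary plastic and received only filtered medium, so she can report her result as it stands.

Her conclusion covers released substances only. Laboratories disagree about the contact effect, so if she later seeds the discs themselves, she should check for it with a time course and cell counts.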